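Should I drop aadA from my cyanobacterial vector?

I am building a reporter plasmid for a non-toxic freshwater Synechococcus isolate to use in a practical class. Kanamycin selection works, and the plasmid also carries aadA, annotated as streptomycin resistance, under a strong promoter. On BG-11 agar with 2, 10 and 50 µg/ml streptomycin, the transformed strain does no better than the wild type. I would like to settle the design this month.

Keep aadA until you have tried spectinomycin, and have tested both drugs in liquid BG-11. The enzyme modifies both antibiotics, and the margin it gives over the wild type depends on the compound and the growth conditions. Streptomycin plates cannot answer for the other three combinations.

Give each drug its own series, such as 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml, with a drug-free control. Put the two strains side by side on plates and in parallel flasks. Look for doses that stop the wild type completely while the transformant still grows. That range may cover less than a doubling, which your fivefold jumps could easily hide, so fill in below any step where both strains die.

Next, select a new transformation at a promising dose, include a no-DNA plate, and confirm the plasmid in the colonies. Thick patches can make resistance look better than it is.

Only these tests will show whether your isolate cooperates. Meanwhile, log the result as "no selection on streptomycin agar at the doses tried; spectinomycin and liquid untested."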